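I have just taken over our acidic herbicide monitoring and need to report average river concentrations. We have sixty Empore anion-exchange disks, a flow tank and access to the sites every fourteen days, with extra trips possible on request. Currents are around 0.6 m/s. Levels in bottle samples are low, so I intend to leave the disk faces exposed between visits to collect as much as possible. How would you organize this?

I would request those extra trips and change the assembly. After about a week in such currents, exposed disks can start breaking down physically. Faster collection is little help if you can hardly process what comes back. Save that arrangement for presence checks of one to four days. The lifetime has not been established across rivers, so put out some spares and inspect them.

For routine averages, work in this order:

1. Protect each conditioned disk with a 0.2 µm polyethersulfone membrane, soaked overnight in methanol and rinsed.
2. Run a tank time course with these assemblies at your river's flow and temperature, regularly renewing and measuring the spiked water.
3. Fit M(t) = M∞(1 − exp(−kt)) and find each herbicide's half-time, ln(2)/k. Up to that time, the slope of mass against days, divided by mean water concentration, gives Rs.
4. Let the shortest half-time set your visits. It may be only six days even with protection. Stay longer only if later calibration points barely alter the slope.
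5. Log disk condition on retrieval and report M/(Rs × t).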